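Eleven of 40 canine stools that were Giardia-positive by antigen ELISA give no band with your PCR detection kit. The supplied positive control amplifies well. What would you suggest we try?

The likeliest causes are stool inhibitors or incomplete cyst lysis, neither of which the supplied control tests. Rerun the eleven extracts neat and at 1:10, and spike a separate neat aliquot with a little positive control.

If dilution restores the band or the spike fails, inhibition is responsible, so use diluted extract or an inhibitor removal column. If the spike amplifies, concentrate the cysts by zinc sulfate flotation and re-extract with bead beating or five freeze-thaw cycles before proteinase K. Avoid formalin-fixed stool.

Some samples may remain negative because cyst numbers are low or the ELISA was falsely positive. For those, run triplicate PCRs on stools collected over three days, ideally before treatment, and use direct immunofluorescence to settle any remaining disagreement. If cysts are present but PCR still fails, try another locus (18S rDNA first, if not already targeted), since primers may amplify some Giardia assemblages poorly.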